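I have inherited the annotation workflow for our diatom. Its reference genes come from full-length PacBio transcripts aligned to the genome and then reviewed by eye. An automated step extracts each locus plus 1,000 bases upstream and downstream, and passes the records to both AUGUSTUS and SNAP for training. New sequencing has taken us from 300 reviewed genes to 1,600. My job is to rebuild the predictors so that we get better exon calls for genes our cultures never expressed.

One extraction step feeds two trainers, so both get the same flank whether it suits them or not. Long reads give me reliable splice sites, but the programs still learn background sequence from the DNA around each gene. With a larger training set, long flanks might take something like ten points off SNAP's exon accuracy and swallow the benefit of our sequencing.

I will lock away one chromosome, set aside tuning genes, and extract the remaining loci at 250, 500 and 1,000 bases per side. After checking offsets and confirming that no locus has vanished, I will train each program three times and predict over the tuning chromosomes. Inside curated start-to-stop intervals, I need exact exon matches divided by reference exons, and also by predicted exons.

The evidence for shorter flanks is slim, and I cannot assume that AUGUSTUS follows SNAP. Each gets its own winner, checked by resampling the training loci. If they disagree, I will split the extraction step. Only then will I score the locked chromosome, once.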